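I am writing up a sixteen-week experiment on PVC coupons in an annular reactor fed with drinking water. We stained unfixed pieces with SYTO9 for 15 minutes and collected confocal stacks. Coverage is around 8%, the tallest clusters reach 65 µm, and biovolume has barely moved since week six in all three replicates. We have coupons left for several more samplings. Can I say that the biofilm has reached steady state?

You cannot say so yet. Even a film this thin and sparse can hold clusters that stain only on the outside, allowing a severalfold increase in cells to go unseen. Your replicates would all share that error.

Today, reslice the biggest clusters from every date in XZ and YZ. Wherever a bright rim surrounds a dark center, label the biovolume a minimum.

At each remaining sampling, cut the coupons in two and reserve one piece for microscopy. Give its partner about three minutes of sonication in filtered, dechlorinated water, followed by scraping and rinsing. Run the pooled liquid through a flow cytometer with SYBR Green I for total cells, adding propidium iodide for intact cells. Also measure total ATP minus ATP passing a 0.1 µm filter. Express everything as concentration × pooled volume ÷ sampled area.

Rising counts and ATP alongside hollow clusters indicate continued growth. Stable values with fully stained clusters support steady state.

Poor dye penetration is the likely cause of dark centers, but it is unproven. Try longer staining on a mature coupon and see whether the interiors brighten.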